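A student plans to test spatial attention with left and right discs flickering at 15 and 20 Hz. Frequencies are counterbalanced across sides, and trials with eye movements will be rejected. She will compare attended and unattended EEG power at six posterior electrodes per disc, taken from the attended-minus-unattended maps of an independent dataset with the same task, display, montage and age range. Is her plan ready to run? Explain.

Model answer. Glancing at the cued disc would inflate its response, but those trials will be rejected.

The plan also stakes a comparison on a few recording sites. That can fail when sites are chosen for signal strength, because a manipulation may act most where the signal is modest. With lateralized flicker, attention effects can appear ipsilaterally while responses peak contralaterally, so the strongest electrodes can miss what a scalp-wide cluster permutation test would find.

Such a miss depends on using response size as a guide to the effect's location. Her electrodes come from maps of the attention effect itself, in comparable and independent data, so the choice is both relevant and free of circularity. The plan is ready. She should average over each set of six and make her paired comparisons.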